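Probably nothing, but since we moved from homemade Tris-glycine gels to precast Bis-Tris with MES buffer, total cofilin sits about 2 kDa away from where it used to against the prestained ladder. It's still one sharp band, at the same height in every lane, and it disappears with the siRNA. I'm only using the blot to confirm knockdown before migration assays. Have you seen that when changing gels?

Yes, that's a well-known effect of changing gel systems, and it's mostly the ladder that has moved. The dyes on prestained markers alter their mobility by an amount that depends on the gel's pH and running buffer, so the same marker has a different apparent weight in Bis-Tris with MES than in Tris-glycine. A 2 kDa difference around cofilin, at roughly 19 kDa, is quite ordinary.

One sharp band that disappears with the siRNA is good evidence that it's cofilin and that your knockdown works, so go ahead with the migration assays. When you label the blot, use the ladder manufacturer's values for Bis-Tris with MES, which will probably account for most of the gap.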